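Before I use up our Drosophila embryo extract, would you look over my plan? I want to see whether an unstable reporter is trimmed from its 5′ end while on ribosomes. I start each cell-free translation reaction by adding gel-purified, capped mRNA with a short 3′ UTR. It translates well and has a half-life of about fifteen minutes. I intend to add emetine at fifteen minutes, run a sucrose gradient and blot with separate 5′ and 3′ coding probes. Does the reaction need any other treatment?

No, go ahead as planned. In cells that keep transcribing a reporter, new intact copies mask its fragments, and it helps to block transcription for about one half-life before emetine. Your reaction receives purified mRNA once, so nothing replenishes it and actinomycin D would add no benefit. At fifteen minutes, roughly half should remain intact, which makes that a sensible time to sample. Look in the polysome fractions for shortened RNA that binds only the 3′ probe, and include an input lane to exclude fragments present from the start.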